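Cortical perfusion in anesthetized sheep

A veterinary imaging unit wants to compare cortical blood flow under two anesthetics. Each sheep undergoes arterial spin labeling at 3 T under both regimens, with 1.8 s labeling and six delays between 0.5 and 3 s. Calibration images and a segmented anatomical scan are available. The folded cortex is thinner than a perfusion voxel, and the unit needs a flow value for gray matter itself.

These images arise by magnetically labeling arterial water and subtracting labeled images from controls. The difference contains label wherever it has traveled, including gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF). Label in CSF fades slowly because T1 there is about 4.3 s. A correction that recognizes only GM and WM hands most of this signal to cortex, so the essential choice is to give CSF its own term.

1. Transform the three fraction maps into perfusion space.
2. Fit each voxel's time course with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), then subtract this arterial term. It applies from the arrival time, ATT, until one label duration later. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.
3. For every delay and 5×5 neighborhood, build a matrix with one row per voxel and three columns of fractions, p. Solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares for the pure signals, m. Disregard mCSF where fluid is scarce, as it becomes unstable.
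4. Fit the kinetic model to mGM across delays, and compare the resulting flows within each animal.
5. Repeat without CSF. Plot the relative difference by delay and in 10% bins of GM fraction, omitting voxels above 30% WM. Including CSF should lower values mainly along sulci and ventricles, with little change above 90% GM.

In human cortex, omitting CSF raises the signal by around 10%, even at ordinary delays. That figure is tentative and partly arterial, and better accuracy is established only in simple simulations, so use the last step to gauge the effect in sheep.

An anesthetic effect on mCSF cannot be read as altered blood–CSF exchange. Arteries cross the fluid spaces and contaminate the coefficient even after subtraction. Studying exchange requires echo times of about 1.3–1.8 s.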